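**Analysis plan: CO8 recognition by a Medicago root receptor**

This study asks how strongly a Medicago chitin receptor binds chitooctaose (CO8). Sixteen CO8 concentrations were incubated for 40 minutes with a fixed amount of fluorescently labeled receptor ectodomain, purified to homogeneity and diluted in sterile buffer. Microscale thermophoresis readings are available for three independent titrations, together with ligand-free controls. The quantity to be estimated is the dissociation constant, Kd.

**Concentration assumption.** Applied CO8 misrepresents exposure when chitinases are present, as with living Medicago roots, where about half can vanish in 10 minutes. Such assays warrant acetazolamide before and during treatment. These mixtures contain only purified binding protein, ligand and buffer, with no tissue or exudate to supply chitinase. We will therefore take total CO8 as the amount added, with no inhibitor series or decay adjustment.

**Model.** We will inspect traces for aggregation, capillary adsorption and ligand-dependent changes in initial fluorescence. Each acceptable titration will be fitted to signal = unbound + (bound − unbound) × L/(Kd + L), where L is the CO8 concentration. If the receptor concentration is not well below Kd, we will use the standard quadratic binding equation instead.

**Reporting.** We will examine residuals and give the geometric mean Kd across titrations with its confidence interval. If binding does not approach saturation, we will state only a lower bound on Kd. The result will be described as the affinity of the isolated ectodomain in this buffer.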